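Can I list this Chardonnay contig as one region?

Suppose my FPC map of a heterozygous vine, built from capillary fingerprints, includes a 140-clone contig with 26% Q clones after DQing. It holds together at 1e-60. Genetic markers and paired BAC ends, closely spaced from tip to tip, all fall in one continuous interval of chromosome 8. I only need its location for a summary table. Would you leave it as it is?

Yes. Q-rich grapevine contigs can conceal early joins between chromosomes that outlast DQing and a 1e-60 rebuild, which matters when stability is your only evidence. Labs see different results, so check Q fraction against anchors in your own map before using it to rank other contigs.

This one, however, has independent anchors covering its whole length in one continuous interval. That establishes its location, whatever caused the Q clones, and your table doesn't depend on exact clone order. Keep it joined and list it on chromosome 8.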